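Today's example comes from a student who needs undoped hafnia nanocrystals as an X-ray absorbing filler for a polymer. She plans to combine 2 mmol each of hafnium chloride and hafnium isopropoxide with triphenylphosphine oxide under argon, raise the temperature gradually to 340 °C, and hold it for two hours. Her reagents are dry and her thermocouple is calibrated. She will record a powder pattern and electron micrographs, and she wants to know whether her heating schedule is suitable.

She should go ahead with the gradual heating as planned. Recall when the schedule does decide the product. In trioctylphosphine oxide, these precursors give monoclinic rods if they are ramped to 340 °C, but tetragonal dots if they are dropped into solvent already at 340–390 °C. The likely explanation is that a ramp lets crystals nucleate at temperatures that favor growth along one axis. Anyone who wants the tetragonal phase from that solvent must therefore preheat it.

Now look at her solvent, which is triphenylphosphine oxide. It gives monoclinic prisms by either route, and hot addition makes essentially no difference to their size or shape. Opening a very hot flask would expose her to a burst of flammable, corrosive vapor for no gain. Her filler also absorbs X-rays because it contains hafnium, so monoclinic material will serve.

She can combine the reagents, ramp under argon in the hood, hold, cool and wash as usual. She should then compare her pattern with the monoclinic reference and size the prisms from her micrographs.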